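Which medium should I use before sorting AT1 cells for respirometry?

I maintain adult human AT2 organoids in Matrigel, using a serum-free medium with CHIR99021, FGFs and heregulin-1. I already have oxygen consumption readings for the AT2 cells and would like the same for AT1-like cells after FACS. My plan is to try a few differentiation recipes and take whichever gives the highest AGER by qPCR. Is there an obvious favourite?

Use the medium you already have, with a LATS inhibitor on top. Your qPCR contest would probably reward recipes that also strip out CHIR99021 and growth factors. Those can leave adult organoids as tight, vacuolated balls that break apart only with injury, which a lysate will not reveal but a respirometer may. You can get strong AGER with everything left in.

Try TRULI at 10 µM from about day ten to day seventeen, with fresh medium every two or three days. Harvest in 37°C TrypLE, pipetting and checking each four minutes until you see mainly singles. That can still take half an hour. Quench cold, spin and sort on AGER, because you will have a blend of AT2 and mostly transitional cells.

Score your pilot by living AGER-positive singlets per dome. The case for this approach rests on how the organoids look, grow and handle, so sorting and respirometry need your own validation. Check the sorted fraction against AGER staining of undigested organoids, and make sure an uncoupler clearly raises oxygen consumption.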